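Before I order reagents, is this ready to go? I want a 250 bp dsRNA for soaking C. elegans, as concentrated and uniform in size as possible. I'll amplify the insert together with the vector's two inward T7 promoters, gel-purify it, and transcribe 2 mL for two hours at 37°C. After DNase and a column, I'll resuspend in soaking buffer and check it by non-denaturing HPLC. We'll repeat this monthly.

I'd change one thing before you make it a habit. You are running two processes towards each other on a single piece of DNA. Molecular motors that share a lane in this way probably block one another, lowering output while still making a believable product. Your polymerases will do the job, then, but you would get a fraction of the possible RNA every month, with little to tell you so.

In a tube, inward T7 promoters produce around three- to sevenfold less dsRNA than outward ones that each transcribe a separate target copy. For a recurring preparation, that repays the cloning. Set two promoters back to back across about 225 bp, and flank them with your target, sense on the top strand both times. You may need to assemble the halves separately, so confirm that both copies are present.

For uniformity, add three tandem terminators at each outer end, such as T7, rrnB T1 and T7, oriented to stop the outgoing polymerase. Linearize in the backbone and start at 250 fmol per 20 µL. Add RNase T1 to your digestion before the column, because terminators leave ragged single-stranded tails. Once those are trimmed, you should see less of the late-eluting, apparently multimeric material than run-off transcription gives.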